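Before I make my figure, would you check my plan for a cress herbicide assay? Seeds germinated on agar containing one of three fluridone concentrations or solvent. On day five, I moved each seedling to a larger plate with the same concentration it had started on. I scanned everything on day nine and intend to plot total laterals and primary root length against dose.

Go ahead with those plots. A transfer complicates scoring when it is the seedling's first encounter with fluridone. In Arabidopsis, the root already formed then branches more and the root added afterwards branches less, so a total can hide both changes. Your seedlings have had a constant dose since germination. Changing plates created no boundary between untreated and treated growth, and splitting the counts there is unnecessary.

Count every emerged lateral along each primary root, retaining zeros, and measure that root's full length. Apply one rule across all doses for excluding plants damaged by handling. Average within plates, then show the replicate values and their uncertainty at each concentration beside the solvent group, which should have received the same amount of solvent.

Should you also want a measure of spacing, use laterals per centimetre of branched root, measured from the shoot base down to the youngest emerged lateral. Describe the figure as the response of cress to continuous exposure from germination, and mention the plate change in your methods.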